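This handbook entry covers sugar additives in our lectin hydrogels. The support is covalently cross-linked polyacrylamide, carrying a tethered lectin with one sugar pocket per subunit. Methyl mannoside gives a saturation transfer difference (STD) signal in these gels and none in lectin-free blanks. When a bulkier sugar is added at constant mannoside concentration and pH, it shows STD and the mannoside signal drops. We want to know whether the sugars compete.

Falling STD is ambiguous when fibres assemble from small molecules that exchange with solution, because additives can join them and change the amount of solid. Here the network is covalent and binding occurs at a fixed number of protein pockets. Use the ordinary competition analysis.

1. Titrate the second sugar with lectin, mannoside and temperature constant, so that only competitor concentration varies.
2. Saturate protein resonances well away from sugar signals, and repeat on the blank, to exclude direct irradiation and transfer from the support.
3. Calculate STD = (I₀ − Isat)/I₀ from reference and saturated intensities at several saturation times. Fit STD(t) = STDmax[1 − exp(−kt)] and use STDmax × k, since initial slopes limit relaxation and rebinding bias.
4. Run replicates, because changes near 10% may be noise.
5. Report a dose-dependent fall in the mannoside slope as displacement. Check that extra mannoside reduces the second sugar's response, as competition predicts.

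There is no need to measure solid fractions or look for co-assembly.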